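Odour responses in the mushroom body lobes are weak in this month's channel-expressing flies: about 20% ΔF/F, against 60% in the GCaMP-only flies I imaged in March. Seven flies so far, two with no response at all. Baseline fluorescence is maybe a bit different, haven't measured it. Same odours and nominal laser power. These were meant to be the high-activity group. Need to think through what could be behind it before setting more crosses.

My first suspect is a higher baseline shrinking ΔF/F, either from raised resting calcium or a GFP tag on the channel. I'll check the construct, then compare background-subtracted F0 and raw ΔF in the existing files. Higher F0 with similar ΔF would fit, and a tag would mean switching to a red indicator.

Next is drift since March in the laser, odours or my dissections. Before setting crosses, I'll measure power at the objective, make fresh odours and interleave about five flies per genotype. Weak controls would implicate the setup.

If only channel flies are weak, a dim baseline suggests GAL4 dilution, which needs a UAS-matched control. Suppression is a strong candidate if the channel is NaChBac, which can nearly abolish Kenyon cell spiking within two days. Lobe responses can recover without spiking, so I'll count spikes against injected current or, failing that, image somata, including nonresponders. Suppression would mean changing activator.

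I'll finish each prep with high potassium to check that nonresponders are alive.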